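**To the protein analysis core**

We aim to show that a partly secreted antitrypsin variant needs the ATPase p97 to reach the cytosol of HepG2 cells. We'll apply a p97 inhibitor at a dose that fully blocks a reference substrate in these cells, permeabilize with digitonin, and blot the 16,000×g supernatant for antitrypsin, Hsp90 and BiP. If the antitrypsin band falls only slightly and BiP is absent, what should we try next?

**Reply**

Underdosing is the obvious suspect, but your reference substrate makes it unlikely.

Look instead at the assumption that everything surviving a mild separation belongs to the compartment you want. Bystanders left behind create a background that can hide a strong effect. In biofilm chambers, gentle flow leaves unattached bacteria lying on the glass, and a badly defective mutant seems half competent until they are flushed away.

Your bystanders may be transport vesicles carrying antitrypsin towards secretion. Their cargo needs no extraction by p97, so you could wrongly conclude that cytosolic arrival is largely independent of it.

In 293T cells, these vesicles stay in BiP-free supernatants. For HepG2 this remains a suspicion, but read your band as an upper bound on free protein extracted. Send us fresh, unfrozen supernatants from treated and control cells. We'll spin them at 100,000×g for 30 minutes, blot for the vesicle marker ERGIC-53, and test proteinase K sensitivity with and without Triton X-100. If vesicles explain the stubborn band, it should sediment and be digested only with detergent.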